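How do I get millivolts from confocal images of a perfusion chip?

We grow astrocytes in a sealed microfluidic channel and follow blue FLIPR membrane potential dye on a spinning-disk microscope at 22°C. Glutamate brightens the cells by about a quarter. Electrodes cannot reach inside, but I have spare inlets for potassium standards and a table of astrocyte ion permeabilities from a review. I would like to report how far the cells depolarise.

Use the inlets for a Nernst calibration, then judge it by the dye's apparent charge, z. Putting the review's permeabilities into the Goldman-Hodgkin-Katz equation is risky. If they exaggerate Na⁺ and Cl⁻ permeability, your standards are assigned too narrow a voltage range, and responses can come out at half their real size despite an excellent fit.

1. Image the cells in 5 mM K⁺ and subtract background to obtain F0.
2. Perfuse 15, 30, 60 and 120 mM K⁺, exchanging Na⁺ for K⁺. Match the dye and quencher concentrations in every reservoir.
3. Once each solution has reached the cells, wait about 30 seconds and read the background-subtracted plateau, F. The dye's time constant is 4–8 seconds.
4. Regress ln(F/F0) on ln(K/5) with a free intercept, and confirm that the points lie on a line. Include only concentrations above 10 mM, because cells stray from Nernst behaviour near resting K⁺. The slope is −z provided that K⁺ dominates the potential.
5. Compare z with −0.7, which is your main safeguard. A magnitude around 0.6–0.7 is reassuring. A magnitude of 1 or more points to a compressed voltage scale and underestimated responses. One well below 0.6 may mean that the standards moved the potential less than predicted, so responses could be overestimated twofold or more. Do not use that calibration until it has been checked electrically. Even cultured astrocytes cannot be assumed to be K⁺-dominated.
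6. If the check passes, calculate ΔV = (25.4 mV/|z|) × ln(F/F0). Your ratio of 1.25 would correspond to about 8–9 mV. Recalibrate each preparation.

In suitable cells, the error relative to voltage clamp can be as small as about 10%. The benchmark rests on little direct evidence, however, and background in your chip could shift the slope. To test it, grow sister cells on an open coverslip and image them under perforated-patch voltage clamp. The dye calibration supplies changes only, so do not quote a resting potential from it.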